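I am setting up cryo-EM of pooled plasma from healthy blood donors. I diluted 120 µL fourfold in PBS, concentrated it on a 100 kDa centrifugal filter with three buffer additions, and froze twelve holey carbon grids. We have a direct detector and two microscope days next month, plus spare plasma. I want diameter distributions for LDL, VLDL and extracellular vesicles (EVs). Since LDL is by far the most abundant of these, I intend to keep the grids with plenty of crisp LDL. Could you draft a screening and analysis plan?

Change your acceptance rule, because it could reject every good grid. Plasma retained on a 100 kDa filter keeps immunoglobulins, fibrinogen and some albumin, even after washing. Each image superimposes all the protein through 50–200 nm of ice, producing a granular background that obscures LDL while larger VLDL remains discernible. LDL will be undercounted and your size distribution will skew upward.

1. Choose a preparation for each target. Your grids can serve for detecting VLDL. For clearer VLDL and EVs, run spare plasma through a 35 nm size exclusion column, which clears the background but also depletes LDL and HDL. For LDL sizing, pilot density ultracentrifugation or use NMR.

2. Record pilot images that resolve bilayers. Start with aligned movies at 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å².

3. Pass your filtered grids when thin vitreous ice shows VLDL as filled spheres of roughly 30–80 nm without a bilayer. Accept granularity, and label 18–25 nm candidates as putative LDL. Expect only occasional EVs, around 50 nm, and do not require them. Set frequency thresholds and image numbers from your pilot counts.

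4. Automate detection of the visible classes. Train EV segmentation on bilayers, with liposomes supplying plentiful examples, because whole-particle models miss underrepresented large vesicles. Measure diameters with a Hough circle transform, which tolerates incomplete rings and rejects carbon edges.

5. Check predictions against manual annotations from each preparation, since protein background degrades detection.

6. Test for masking by imaging equal amounts of purified LDL in buffer and spiked into your retentate. The evidence for masking is qualitative and comes from one imaging setup, so the fraction missed is unknown. Greater dilution, thinner ice or higher magnification might help but needs testing.

Do not report counts as plasma concentrations, because particles can adhere to carbon. Treat diameters above 200 nm cautiously, as those vesicles may flatten.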